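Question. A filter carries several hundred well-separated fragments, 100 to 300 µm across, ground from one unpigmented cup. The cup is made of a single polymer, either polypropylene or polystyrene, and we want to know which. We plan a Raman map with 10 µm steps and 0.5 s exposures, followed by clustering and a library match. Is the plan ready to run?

Model answer. Brief readings are being classified across objects with edges. Where signal fades at a boundary, margins go unrecognised and faint objects vanish. Fast Raman maps can therefore understate particle number and especially area. Labs differ on this, so anyone reporting those totals should check them, preferably measuring particles in a validated optical image and identifying each with a longer central spectrum.

That loss may well occur here, but it can only spoil an answer that depends on how much is found. Every fragment is the same polymer, so those recognised speak for those missed, and losing rims cannot turn one plastic into the other. The plan is ready. Run the map, average the spectra in the polymer cluster, and report the library match.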